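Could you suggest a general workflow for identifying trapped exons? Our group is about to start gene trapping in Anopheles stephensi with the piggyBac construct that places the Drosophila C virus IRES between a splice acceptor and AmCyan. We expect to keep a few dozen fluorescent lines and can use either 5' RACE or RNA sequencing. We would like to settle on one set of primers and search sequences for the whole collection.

Every transcript that makes AmCyan contains its coding sequence, whereas the cassette sequence upstream can be spliced away. Your construct can fluoresce while host exons join a cryptic acceptor only 15 nucleotides ahead of the start codon. Primers or searches aimed at the IRES or the designed junction miss those messages.

This has little replication behind it, so examine one line first. Use reporter-primed RACE, with a reaction omitting reverse transcriptase, and sequence everything that amplifies. For RACE across the collection, start by trying antisense primers that all lie within AmCyan, and keep the short products.

For RNA sequencing, use the first 14 or more AmCyan bases as your tag, provided that they match nothing in the genome. Collect exact matches on either strand. Follow each upstream to the point where cassette sequence ends, and map at least 15 bases beyond it. Add a separate search for the designed junction, which short reporter reads cannot reach.

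Compare the observed joins with host splice donors, remembering that insertions can fall within exons. Then verify each insertion's location and direction by genomic flanking PCR.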